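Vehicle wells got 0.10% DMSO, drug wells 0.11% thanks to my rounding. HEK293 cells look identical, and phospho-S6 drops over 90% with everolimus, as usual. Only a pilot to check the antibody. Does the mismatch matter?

No, it doesn't matter. The difference between 0.10% and 0.11% DMSO is negligible for HEK293 cells and can't account for a drop of over 90% in phospho-S6. Your antibody is reporting the expected response to everolimus, so there's no need to repeat the pilot.

Note the actual percentages and carry on. For the real experiment, make a 1000x stock in DMSO for each dose and add the same volume to every well, including vehicle.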